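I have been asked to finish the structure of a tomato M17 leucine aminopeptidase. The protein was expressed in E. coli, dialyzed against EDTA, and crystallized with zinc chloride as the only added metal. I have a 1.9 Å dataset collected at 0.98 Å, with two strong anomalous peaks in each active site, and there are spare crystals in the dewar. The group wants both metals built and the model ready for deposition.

Before I build zinc, I need to identify the element. Manganese from E. coli can survive EDTA and hold both sites despite added zinc, though how often is unknown. It would also give these peaks, and zinc modeled there would refine plausibly at about 0.8 occupancy. I will record fluorescence from a back-soaked crystal, looking for manganese at 5.90 keV and zinc at 8.64 keV, then collect from that crystal at 0.98 and 1.305 Å. At the longer wavelength, zinc's anomalous peaks should drop to a fifth, while manganese's should grow about 1.6-fold. Final refinement waits for both results.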